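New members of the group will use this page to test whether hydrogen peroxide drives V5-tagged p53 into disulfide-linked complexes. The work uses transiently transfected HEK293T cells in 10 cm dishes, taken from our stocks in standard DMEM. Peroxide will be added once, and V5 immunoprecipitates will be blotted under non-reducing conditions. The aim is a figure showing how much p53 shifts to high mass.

1. Move the cells into low-glucose DMEM (1 g/L) ahead of treatment. This step decides the result. In our standard 4.5 g/L medium, a peroxide bolus yields no clear p53 complexes, whereas low-glucose cells yield roughly as much as with diamide. Extra peroxide, longer exposure and treatment in PBS all fail to rescue high-glucose cells.
2. On your first attempt, switch some dishes the evening before and others several days before, because the required adaptation period has not been defined.
3. Assign untreated, H2O2 and diamide dishes within each set. The untreated dish shows what low glucose does alone, and diamide confirms that you can detect complexes.
4. Stop at about 15 minutes. Diamide complexes peak then and are mostly gone within an hour.
5. Preserve the thiol state with 100 mM N-ethylmaleimide in PBS for five minutes at 37 °C, then lyse with 100 mM iodoacetamide and immunoprecipitate.
6. Load each sample with and without reductant, because reduction removes disulfide-linked bands.
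7. Report the increase over untreated cells, and write the glucose concentration on the figure.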